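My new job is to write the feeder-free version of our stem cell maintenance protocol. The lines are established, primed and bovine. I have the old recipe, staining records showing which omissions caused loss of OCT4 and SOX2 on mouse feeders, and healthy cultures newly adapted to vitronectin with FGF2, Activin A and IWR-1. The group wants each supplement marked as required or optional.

I could copy the labels from the old records, but those describe cells and feeders together. An inhibitor may be needed only because of something the feeders make. IWR-1 seems to fit that description, since on vitronectin with both growth factors the markers can last at least four passages without it. Experience elsewhere is mixed, so I need my own test.

I will divide two adapted lines among four conditions: 2.5 µM IWR-1, no compound, 3 µM CHIR99021, and both compounds. After four to five passages I will compare growth, OCT4 and SOX2. Parallel withdrawal on feeders should reproduce the old loss.

The agonist matters because withdrawal alone cannot distinguish low WNT from unresponsive cells. Loss with CHIR99021, rescue by IWR-1 and retention with no compound would point to low WNT. Loss with no compound would mean keeping IWR-1 and checking for residual feeders or endogenous WNT.

I will omit FGF2 and Activin A separately, expecting death and differentiation, respectively. Any "optional" beside IWR-1 stays provisional until I verify long-term stability, karyotype and differentiation capacity.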